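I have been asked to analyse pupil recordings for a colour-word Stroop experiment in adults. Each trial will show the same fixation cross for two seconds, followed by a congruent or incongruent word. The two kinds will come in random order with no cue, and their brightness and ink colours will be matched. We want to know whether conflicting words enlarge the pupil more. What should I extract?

The two-second wait reminds me of cued Stroop tasks with performance-dependent rewards. There, higher stakes steepen dilation around the target while pre-target size against a pre-cue baseline shows nothing, so I would fit a slope from −700 to +300 ms.

But that concerns anticipation. My participants cannot tell which kind of word is coming, so they cannot prepare differently for the two. Any conflict response must follow the word. I will subtract the mean of the 500 ms before each word and compare post-target size between congruent and incongruent trials, as usual.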